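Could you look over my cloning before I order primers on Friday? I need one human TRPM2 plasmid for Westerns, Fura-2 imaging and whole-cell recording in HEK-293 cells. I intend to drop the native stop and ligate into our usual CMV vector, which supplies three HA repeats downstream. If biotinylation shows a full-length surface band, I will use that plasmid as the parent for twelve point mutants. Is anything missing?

Change the reverse primer. Your present design would give a channel that barely answers H2O2 and carries much smaller ADP-ribose currents. It would also pass your biotinylation test, since human TRPM2 with a C-terminal triple HA arrives at the surface at the expected size. All twelve mutants would inherit the defect.

1. Design the primer so that the last channel codon runs in frame through a short junction into one HA copy, followed at once by a stop, ahead of the cloning site. A single copy preserves most activity.
2. Sequence the clone to confirm that the vector's repeats fall after that stop.
3. Image tagged, untagged and mock-transfected cells during exposure to 10 mM H2O2.
4. Patch the same groups with 0.2 and 0.6 mM ADP-ribose, holding free pipette calcium at 1 µM. Compare peak current divided by cell capacitance.
5. Check that you can detect the lone epitope after biotinylation. If it is faint, load more protein or optimize the blot instead of adding repeats.

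Finish these checks before making mutants, because the evidence that one copy behaves like wild type is limited.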